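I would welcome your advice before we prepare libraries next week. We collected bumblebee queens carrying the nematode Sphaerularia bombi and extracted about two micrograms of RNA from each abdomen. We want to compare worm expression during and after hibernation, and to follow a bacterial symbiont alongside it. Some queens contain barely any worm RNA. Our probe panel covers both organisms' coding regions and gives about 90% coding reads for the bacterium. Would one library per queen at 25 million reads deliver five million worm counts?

It probably would not. Despite your clean bacterial data, capture from total RNA can leave the worm's reads full of rRNA that maps to several loci. Expect just 20-30% of worm-mapped reads to count, and the fewest in lightly parasitized queens.

You have enough RNA for two libraries each. Make the bacterial one from total RNA. For the worm, do poly(A) selection and then capture, which should make around half its mapped reads countable. You will give up transcripts that lack tails.

To estimate yield, multiply total reads by the worm-mapped fraction and the coding fraction. If a quarter map and a fifth of those are coding, your 25 million reads give only 1.25 million counts, so you would need 100 million. With both fractions near one half after selection, 20 million would do, before duplicate losses.

Not every lab sees this penalty, and my figures are only starting points. Try the queen with the least worm RNA first. Align to a combined reference, leave multimappers in, and check the worm, coding, multimapping and rRNA proportions before booking the run.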